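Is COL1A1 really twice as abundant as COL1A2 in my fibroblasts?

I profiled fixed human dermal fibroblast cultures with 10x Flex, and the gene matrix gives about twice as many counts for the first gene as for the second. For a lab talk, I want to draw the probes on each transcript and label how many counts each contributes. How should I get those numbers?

The usual shortcut is to divide each total by the number of probes, but that can overstate a weak probe a hundredfold. One probe may supply almost everything, even for abundant collagens.

Open the raw probe-by-barcode matrix, keep called cells, and take each probe's mean, zeros included. Label your drawing with share = probe mean / sum of that gene's probe means.

Then test your twofold difference by discarding probes under a fifth of their gene's best, averaging the survivors per cell, and normalizing. Treat this as an unvalidated sensitivity check, since neither version measures absolute abundance.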